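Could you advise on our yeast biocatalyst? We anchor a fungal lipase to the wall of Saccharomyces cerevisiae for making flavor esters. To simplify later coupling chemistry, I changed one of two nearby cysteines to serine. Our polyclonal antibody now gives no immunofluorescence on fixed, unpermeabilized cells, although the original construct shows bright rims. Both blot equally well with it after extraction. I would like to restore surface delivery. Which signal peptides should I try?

Those nearby cysteines may form a disulfide loop. Breaking it could reshape the lipase and conceal the few epitopes your antibody reaches on cells, while delivery, activity and denatured blots remain normal. This reasoning comes from limited bacterial evidence, so test it in your strain before changing signal peptides.

First, give both lipases a triple FLAG tag far from the cysteines and confirm that expression is unaffected. Co-stain unpermeabilized cells with anti-FLAG and your polyclonal, including untagged cells and a tagged construct retained inside. A rim visible only with anti-FLAG means the mutant has arrived.

Second, expose live cells to proteinase K. The bacterial starting point is 20 µg/mL at 37°C, but titrate until the original lipase is removed and a protease-sensitive internal protein is spared. Stop, extract as before and blot against untreated cells with your polyclonal. Mutant band loss corroborates delivery.

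Pursue a delivery defect only if surface tag and released lipase are absent and digestion requires permeabilization. If the assays disagree, withhold judgment.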